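One percent Empigen, present in every wash, fails to pull the exon junction complex off spliced RNA. I'd have expected this detergent to spare only direct or crosslinked contacts, but the proteins lock shut around the strand. Loosely recruited ones are lost, so the pulldown becomes more informative.

What I take from this reading is that a securely held signal can outlive harsh handling, and that each signal's attachment has to be considered separately.

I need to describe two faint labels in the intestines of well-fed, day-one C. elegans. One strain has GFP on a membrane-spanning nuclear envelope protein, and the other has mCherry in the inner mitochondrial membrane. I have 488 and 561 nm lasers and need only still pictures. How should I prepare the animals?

These tags might be my locked complexes, and gut granule fluorescence the clutter I'd like to lose. Defaulting to live mounts for both could sacrifice faint detail unnecessarily.

Brief 95°C water fixation does nearly eliminate that fluorescence at both wavelengths, and nuclear membrane reporters generally stay bright and correctly placed. But the mechanism is unknown, and my analogy has a limit: mitochondrial reporters become dim or disorganised even when they sit in the inner membrane. So the mCherry strain stays live, as would any soluble, peripheral membrane or nuclear interior label.

For the GFP strain, I'll rinse in S medium without levamisole, add about 1 ml of 95°C water, and cool promptly, piloting a few seconds to a minute. I'll check pattern and brightness against live siblings at identical settings, include untagged controls, and disregard the lumen's shape, which heat alters.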